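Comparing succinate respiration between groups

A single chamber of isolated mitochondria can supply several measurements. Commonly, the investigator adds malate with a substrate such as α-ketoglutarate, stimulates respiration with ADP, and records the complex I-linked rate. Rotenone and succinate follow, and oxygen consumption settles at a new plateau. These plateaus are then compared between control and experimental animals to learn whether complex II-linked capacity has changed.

The substrate paired with malate at the start is still present at the final plateau, and it can alter that plateau despite rotenone. Aspartate aminotransferase reversibly converts α-ketoglutarate and aspartate into glutamate and oxaloacetate, a powerful inhibitor of succinate dehydrogenase. Supplying α-ketoglutarate favours the inhibitor, whereas supplying glutamate consumes it. In brain mitochondria, α-ketoglutarate can depress succinate respiration by some two fifths or more and make unequal groups look equal. Neither good coupling nor close replicates excludes this. Capacity should therefore be compared with glutamate present.

1. Use 10 mM glutamate and 2 mM malate as the opening substrates, leaving out α-ketoglutarate. Measure the complex I-linked rate after adding 2 mM ADP and 10 mM pyruvate.
2. Introduce about 1.5 µM rotenone and then 10 mM succinate, and take the steady rate. Establish by titration that the doses are sufficient.
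3. Obtain the non-phosphorylating rate with atractyloside.
4. Test α-ketoglutarate in a separate aliquot of every preparation. Fractional suppression is 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Examine the group difference in each background. Suppression can vary by group, so a fixed correction is invalid.
5. Corroborate the finding with another glutamate-containing sequence, such as succinate before rotenone.

When a deficit is confined to succinate oxidation, complex I-linked and complex IV rates should be unchanged, and the ratio of complex I-linked to complex II-linked respiration should rise. Report absolute rates alongside respiratory control ratios, which miss proportional falls in both respiratory states. Only a direct assay can assign a deficit to the enzyme.

Results obtained solely with α-ketoglutarate should be labelled as succinate-supported respiration with α-ketoglutarate, malate and rotenone, noting that a difference may be masked.

The supporting evidence is limited to mouse brain, with calcium, pyruvate and glycerol-3-phosphate also present, and the role of oxaloacetate is inferred. Step 4 shows how other tissues and protocols behave. Relieving suppression does not guarantee that a difference will appear.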